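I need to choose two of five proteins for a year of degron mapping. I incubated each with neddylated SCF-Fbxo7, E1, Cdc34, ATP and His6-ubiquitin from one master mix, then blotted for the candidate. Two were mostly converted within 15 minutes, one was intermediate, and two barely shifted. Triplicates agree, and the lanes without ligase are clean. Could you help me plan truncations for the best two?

Before ordering constructs, repeat the ranking with untagged ubiquitin, because your best two may change. A His6 tag on ubiquitin can strongly suppress modification of one substrate while sparing another of the same ligase. Your master mix would reproduce that bias in every replicate.

1. Run all five proteins with untagged and His6-ubiquitin in parallel, each at 75 µM. Keep Cdc34 and everything else fixed, and include no-ligase controls.
2. Quench at 0, 2, 5, 15, 45 and 90 minutes, and blot for each candidate.
3. Measure the unsaturated, unmodified band, U, and calculate conversion as 1 − U(t)/U(0).
4. Choose by initial ligase-dependent conversion rate with untagged ubiquitin.

If a laggard catches up while the leaders hold steady, your first shortlist was biased. Similar gains throughout suggest a general tag or stock defect. If nothing improves, check E2 choice, folding, binding and priming before dropping anyone.

Nobody knows how common this bias is, so your order may survive. Your two leaders remain valid in vitro positives either way. Assay the eventual truncations with untagged ubiquitin too.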